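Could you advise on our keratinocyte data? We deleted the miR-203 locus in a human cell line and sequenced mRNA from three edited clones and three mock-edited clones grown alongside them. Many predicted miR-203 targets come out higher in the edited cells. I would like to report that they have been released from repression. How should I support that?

The usual approach reads raised targets as lost miRNA activity, which fails when different genes are compared within one profile. There, high targets may reflect gene properties, such as long, GC-poor 3′UTRs, and do not establish scarcity. Your mock-edited clones let you compare the same genes between conditions, so the usual reading is appropriate.

Calculate each expressed gene's log fold change, edited over mock. Compare conserved miR-203 targets with other predicted targets using a one-sided Wilcoxon rank sum test. If they rise while unrelated families stay put, report derepression.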